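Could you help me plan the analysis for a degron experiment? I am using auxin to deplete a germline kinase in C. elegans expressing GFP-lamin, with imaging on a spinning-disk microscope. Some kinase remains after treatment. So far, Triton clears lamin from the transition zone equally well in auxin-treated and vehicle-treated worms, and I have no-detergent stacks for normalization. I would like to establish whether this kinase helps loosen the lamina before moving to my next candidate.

Make your no-detergent stacks a main measurement. Incomplete depletion may leave enough phosphorylation for Triton to remove lamin, while still preventing its normal shift into the nuclear interior. Extraction alone could make you discard a real contributor.

1. Prepare auxin-treated worms, vehicle controls and a resistant control, such as the eight-site lamin mutant, all with the same tag. Include auxin-treated worms without the degron. Split every group into extracted and unextracted samples.
2. In each unextracted gonad, locate the mitotic nuclei and the crescent-shaped transition-zone nuclei.
3. Choose one equatorial slice per nucleus, because projecting the stack mixes rim and interior. Reacquire with longer exposure if the interior does not exceed background.
4. Using mean intensities, compute Q = (rim − background)/(interior − background).
5. Compute D = mean transition-zone Q/mean mitotic Q for every gonad. Confirm that vehicle controls give D below 1 on your microscope.
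6. Test D directly between treatments, counting gonads as replicates. Use a pilot's variance to set the final number.
7. Extract the parallel samples for five minutes in PBS with 0.5% Triton X-100. Fix for ten minutes in 2% formaldehyde, wash, and image within a day.
8. Report meiotic rim signal as a percentage of mitotic rim signal in the same gonad. Vehicle controls should lose signal at meiotic entry and recover resistance by mid-pachytene, while the resistant control should keep its signal.

Read the two results together. If depletion pushes D toward 1 while extraction stays normal, the kinase contributes. If lamin also resists extraction, loosening is strongly impaired. If neither changes, report no detectable effect at this depletion level and try a stronger depletion.

The ratio's advantage is inferred from only a few mutants, so rely on your own controls rather than a fixed threshold. Neither assay measures stiffness or shows that the kinase phosphorylates lamin.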